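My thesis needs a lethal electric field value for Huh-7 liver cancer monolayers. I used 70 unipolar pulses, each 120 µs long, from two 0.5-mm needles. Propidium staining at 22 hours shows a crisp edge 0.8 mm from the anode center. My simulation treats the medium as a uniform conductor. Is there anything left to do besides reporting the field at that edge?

**Best answer:** I would repeat it with two changes, because a crisp edge can still give the wrong value.

First, enlarge the cathode. From roughly 100 µs upward, lethal trains can wrap a slender cathode in gas. The medium then stops behaving as a uniform conductor, and your simulation may err in either direction, even at the anode. Try a 1.2-mm cathode centered 2.2 mm from your existing anode.

Second, stain 2–4 hours after treatment. By 22 hours, survivors may have reclaimed space vacated by dead cells. Losing a fifth of the radius adds about a quarter to the threshold. Staining immediately is also misleading, since some permeable cells recover.

Simulate the new arrangement at 1 V. Take r from the anode center to the edge, perpendicular to the anode–cathode line, and report your voltage multiplied by the simulated field per volt at r.

The electrode advice is preliminary, and other groups' results vary. Make sure your cathode stays clear, stain spare wells at intervals through 24 hours, and see whether another voltage reproduces your threshold.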